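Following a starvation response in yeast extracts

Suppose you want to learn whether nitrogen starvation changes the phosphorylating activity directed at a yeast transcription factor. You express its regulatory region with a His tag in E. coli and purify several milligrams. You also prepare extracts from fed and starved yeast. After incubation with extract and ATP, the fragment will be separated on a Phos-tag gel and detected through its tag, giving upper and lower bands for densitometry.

Begin by finding out how much of the fragment is shifted before it meets any extract. A protein can leave E. coli already phosphorylated even though it has no kinase domain. Reading only the endpoint credits that phosphate to the yeast and shrinks the fold difference between conditions. The evidence is too narrow to say how common or large this background is, so test every preparation.

1. Run untreated and phosphatase-treated stock on both Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and responds to phosphatase indicates existing phosphate. If there is none, go to step 5.
2. Treat the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, containing 1 mM MgCl₂. Six hours at 37 °C is a starting point, but use a pilot to find the dose and time at which the band stops declining. Include a mock incubation and watch for degradation or precipitation. Omit treatment if the kinase needs a priming phosphate.
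3. Repurify on Ni-NTA, since phosphatase carried forward would remove newly added phosphate. Dialyze into a kinase-compatible buffer free of phosphate and EDTA.
4. Check on Phos-tag again before aliquoting, as removal may be incomplete.
5. Using one batch throughout, try 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Include a no-extract control and complete reactions stopped at time zero.
6. Run fed and starved samples together. Calculate f = slow/(slow + fast), and report f(end) − f(zero). This is the essential step, because only the change belongs to the incubation.
7. Verify loading on an ordinary gel, and confirm that phosphatase reverses the new shift.

The net change reflects all the kinases and phosphatases in each extract. It does not identify which enzyme responds to starvation.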